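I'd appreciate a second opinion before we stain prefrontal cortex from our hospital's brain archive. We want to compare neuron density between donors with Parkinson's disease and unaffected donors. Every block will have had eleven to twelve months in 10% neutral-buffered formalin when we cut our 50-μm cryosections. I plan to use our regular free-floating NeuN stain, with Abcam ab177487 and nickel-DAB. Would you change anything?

No, your plan suits this tissue. With archived cortex, I look first at time in formalin, because ab177487 barely labels neurons once that reaches five years. Such material calls for ab104224. Yours will have had about one year, when ab177487 stains strongly, and your groups are already matched for duration.

Put the sections into tubes containing 10 mM sodium citrate and 0.05% Tween 20 at pH 6.0. Give them 20 minutes in a boiling water bath and chill them on ice. After your normal blocking, leave them in ab177487 at 1:5,000 for 18 hours at room temperature. Follow with biotinylated anti-rabbit IgG and avidin-biotin complex, and allow 10 minutes in glucose oxidase-nickel-DAB.

Staining varies among labs, so look over the first batch against your routine briefly fixed positive control and a section without primary. Mix both diagnoses in each run, and count with the slides coded. Go ahead with the antibody you already have.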